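An immunologist would assume that if an implant still dissolves after neutrophil depletion, neutrophils aren't needed. My reading suggests that this needn't follow. Some still reach the implant, possibly supplying enough oxidant, and disabling oxidant production in them and related cells halts breakdown. I take from this that function can survive in whatever a method misses.

Now for my own job.

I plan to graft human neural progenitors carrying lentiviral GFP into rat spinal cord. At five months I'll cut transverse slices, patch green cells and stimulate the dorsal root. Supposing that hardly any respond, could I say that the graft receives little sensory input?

I'd be relying on GFP to find every neuron, much as the immunologist relies on depletion to remove every neutrophil. His escapers stay in the assay, whereas mine would drop out, but we could both dismiss a working population.

In mouse cortex, grafted human cells can silence reporters as they become neurons, even at AAVS1, so patching by colour may understate maturity and connectivity. For my vector and site, that's only a suspicion. I'll select STEM121-positive, MAP2-positive cells with the green channel off, then count how many are natively bright enough to patch. Unless nearly all are, I'll test root stimulation on dark cells too, filling each for later confirmation as a human neuron.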